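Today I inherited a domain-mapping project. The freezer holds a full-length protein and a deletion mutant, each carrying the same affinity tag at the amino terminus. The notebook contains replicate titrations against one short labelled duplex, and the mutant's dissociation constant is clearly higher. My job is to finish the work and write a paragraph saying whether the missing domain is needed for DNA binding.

It is tempting to say that matching tags cancel. But suppose the protein touches DNA in two places and the tag obstructs one. The intact protein holds on through the other, while the mutant has nothing left. Showing that the tagged full-length protein behaves normally would never reveal this.

So my priority is an untagged pair, cleaved and cleared of tag, protease and residual fusion. Failing that, I'll move the tag to the carboxyl end of both.

I'll titrate old and new pairs against roughly 1 nM duplexes of 20, 40 and 60 bp, keeping buffer and GC content constant, since extra contacts may only fit on longer DNA. For each condition I'll work out R = KD(mutant)/KD(full-length). If tagged R divided by untagged R departs from one beyond replicate error, the tag changes the deletion's effect, and I'll go with the untagged result.

I'll write "required" only if binding disappears in every arrangement, and "contributes" if it weakens. For now, my claim covers this fusion and this probe, with tag interference still possible.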